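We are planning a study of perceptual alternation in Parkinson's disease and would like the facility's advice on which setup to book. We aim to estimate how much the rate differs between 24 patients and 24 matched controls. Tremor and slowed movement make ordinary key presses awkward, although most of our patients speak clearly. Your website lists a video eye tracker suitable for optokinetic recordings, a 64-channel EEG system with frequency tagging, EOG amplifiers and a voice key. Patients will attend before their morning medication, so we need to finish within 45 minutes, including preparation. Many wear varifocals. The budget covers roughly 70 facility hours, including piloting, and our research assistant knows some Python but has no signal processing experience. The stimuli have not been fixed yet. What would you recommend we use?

I would book the voice key and use spoken reports, recording the audio too. Participants say one of two short words at each change, or "mixed", and your assistant checks the onsets and labels in Audacity. This avoids key presses and needs little preparation, and a steady response delay barely affects switch counts.

For the stimulus, try an ambiguous rotating dot sphere about 5 degrees across, which needs no stereoscope. Set the screen low enough for varifocals, or use single-vision correction. If you need binocular rivalry specifically, use gratings with red/cyan filters over spectacles, and check fusion, since convergence problems are common in Parkinson's.

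Allow 15 minutes for setup and practice, then six two-minute blocks with rests. Add two blocks of unambiguous, physical reversals to check that patients don't simply miss more reports. Use a headset microphone and pilot off medication, when voices may be softer.

Hour-long bookings total 48 hours, leaving 22 for piloting and rebooking. Expect a 95% confidence interval on the difference of roughly plus or minus 0.6 standard deviations.

Eye tracking is better if you need a measure without reports, but varifocals, tremor and altered eye movements complicate it. Optokinetic scoring can also understate a group difference, because false detections inflate slow rates and misses deflate fast ones, so you would need to calibrate it in each group against physical reversals at several rates. EOG tolerates spectacles but, like EEG, demands more preparation and analysis. For anyone too quiet to trigger the voice key, score the audio by hand.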